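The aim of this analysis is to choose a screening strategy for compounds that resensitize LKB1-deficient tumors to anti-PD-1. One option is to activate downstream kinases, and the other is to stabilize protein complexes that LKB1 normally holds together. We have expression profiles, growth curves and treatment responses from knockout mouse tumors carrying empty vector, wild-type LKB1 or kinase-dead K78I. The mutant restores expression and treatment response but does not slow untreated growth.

A quick analysis would credit the rescue to scaffolding and discard the kinase screen, possibly abandoning the relevant pathway. K78I is reported to keep about one tenth of normal activity, which could sustain transcription and drug response while falling short of growth control.

We will therefore defer the choice until inactive D194A has been tested at matched protein levels. We will verify its localization and partner binding, and measure substrate phosphorylation in all lines with an assay sensitive to less than 10% of the wild-type signal.

Each endpoint will receive its own score, (mutant − vector)/(wild type − vector). Transcription will be scored on log expression of clearly LKB1-responsive genes.

If K78I restores treatment response and D194A does not, we will favor the kinase screen, since modest signaling may suffice. If both restore it, we will pursue the protein complexes.

We expect D194A to resemble the knockout transcriptionally. Evidence for its effect on immunotherapy is indirect, so the decision will rest on D194A tumors treated with anti-PD-1 or control antibody.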